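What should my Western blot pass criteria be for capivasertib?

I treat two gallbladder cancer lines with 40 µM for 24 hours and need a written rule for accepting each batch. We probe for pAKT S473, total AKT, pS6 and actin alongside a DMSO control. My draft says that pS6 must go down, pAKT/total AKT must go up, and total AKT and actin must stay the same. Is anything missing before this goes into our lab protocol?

Your bands come from cells that have spent a whole day with an ATP-competitive inhibitor, which can change the amount of AKT as well as its activity. At your dose, gallbladder cancer cells can lose total AKT while remaining viable. Your draft could therefore reject good batches and favor weakly treated ones.

Use this instead: "Pass when actin is even and pS6/actin is reduced versus matched DMSO, confirmed with pPRAS40 or pGSK3β. Lower total AKT is acceptable but is not required."

Calculate each band's fold change as (band/actin in treated cells) divided by (band/actin in DMSO). Your ratio can mislead on its own, since losing half the AKT doubles it without any gain in pAKT.

Run about three independent pilots per line, checking viability alongside. Set cutoffs from the treated samples and DMSO variation, verify that DMSO against DMSO fails, and fix the rule before collecting phenotypes. Let the pilots decide the direction of pAKT too. Capivasertib usually raises it, but decreases occur in some settings with this drug class.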